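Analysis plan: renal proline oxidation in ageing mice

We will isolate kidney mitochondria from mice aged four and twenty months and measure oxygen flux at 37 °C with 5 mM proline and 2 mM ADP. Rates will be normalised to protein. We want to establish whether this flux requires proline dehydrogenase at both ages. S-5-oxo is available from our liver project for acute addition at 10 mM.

The primary comparison will be vehicle against tetrahydro-2-furoic acid (THFA), titrated to 10 mM, with separate succinate-only runs to flag nonspecific inhibition. THFA suppresses proline respiration in mouse kidney and liver mitochondria alike. S-5-oxo at the proposed dose detectably suppresses it only in liver, although kidney also uses proline dehydrogenase, so resistance to it cannot answer our question.

If either age group appears insensitive to THFA, we will assay the enzyme with and without inhibitor. Unless blockade is nearly complete under matching conditions, we will classify that result as inconclusive.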